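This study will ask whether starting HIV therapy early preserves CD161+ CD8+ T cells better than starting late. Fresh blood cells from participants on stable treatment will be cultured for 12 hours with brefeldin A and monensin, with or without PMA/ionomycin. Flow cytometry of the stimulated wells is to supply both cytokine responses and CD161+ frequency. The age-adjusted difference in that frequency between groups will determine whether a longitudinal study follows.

The outcome measurement will be validated before any group comparison. Because this stimulation reduces surface CD161+ frequency, a conventional stain would mix preservation in the participant with loss in culture. Staining after permeabilization identifies additional positives, but the support for it is too limited to adopt it untested.

Stimulated and unstimulated cultures from the same participants will each be divided for CD161 staining before fixation or after permeabilization. Viability will be checked, fluorescence-minus-one controls will define gates, and a normally CD161-negative population will serve as the specificity check. For each participant and order, loss will equal the unstimulated percentage minus the stimulated percentage. No stimulated cell's staining will be taken as proof of its original phenotype.

The regression on treatment timing and age will use one outcome for everyone, chosen as follows:

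1. Surface frequency will be retained if stimulation does not reduce it.
2. Otherwise, post-permeabilization frequency will be used if it restores signal and gives a smaller loss with clean negatives. It will be termed combined surface and intracellular CD161.
3. If neither qualifies, the outcome will be CD161 measured before stimulation.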